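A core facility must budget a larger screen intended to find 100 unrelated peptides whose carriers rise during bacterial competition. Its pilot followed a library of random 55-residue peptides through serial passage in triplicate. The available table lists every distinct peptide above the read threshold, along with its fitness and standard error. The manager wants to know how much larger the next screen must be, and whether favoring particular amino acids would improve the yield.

The budget depends on the chance, q, that an independent, detectable peptide rises. To estimate it, consider where the table's rows come from.

Suppose F founders are detected. Through construction artifacts and mutation, founder i contributes mᵢ similar sequences, which can all pass the threshold in every replicate. There are N = Σmᵢ rows. If relatives share an outcome yᵢ, equal to one for a rise and zero otherwise, the fraction of rising rows is Σmᵢyᵢ/N. Each founder is thus weighted by its family size.

For fixed sizes, the variance is q(1 − q)Σmᵢ²/N², so the effective sample size is N²/Σmᵢ². Should one family hold a fifth of the rows, this is below 25, however long the table. Equal weighting restores it to F. Family sizes cannot be assumed, so they must be recovered from the pilot.

1. Calculate pairwise mismatches, flanks included, or edit distances where lengths vary.
2. Plot them. Independent residues with frequencies p match with probability Σp², so unrelated peptides differ at about 55(1 − Σp²), or 52, positions. Relatives lie near zero.
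3. Cutoffs within that gap give the same single-linkage clusters, so scan for this plateau. If it is missing, inspect alignments and budget under several cutoffs.
4. Tally sequences and apparent hits per family. If every mᵢ is one, counting rows was valid.
5. Select each family's member with the greatest w = 1/SE², since selecting on fitness rewards noise. If k of these rise significantly, estimate q as k/F with a binomial interval, and report N and F.
6. Model composition with a random family effect, taking R² from family means Σwx/Σw with weights Σw. Verify the conclusions on representatives, since abundant singletons shrink mixed-model residuals.

An expected 100 hits requires about 100/q detectable families, or 100/k times the pilot's scale. Substituting the interval's limits for q gives a budget range. This assumes similar losses before detection and similar read depth per peptide, and a hit still means only outgrowing the pool mean.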